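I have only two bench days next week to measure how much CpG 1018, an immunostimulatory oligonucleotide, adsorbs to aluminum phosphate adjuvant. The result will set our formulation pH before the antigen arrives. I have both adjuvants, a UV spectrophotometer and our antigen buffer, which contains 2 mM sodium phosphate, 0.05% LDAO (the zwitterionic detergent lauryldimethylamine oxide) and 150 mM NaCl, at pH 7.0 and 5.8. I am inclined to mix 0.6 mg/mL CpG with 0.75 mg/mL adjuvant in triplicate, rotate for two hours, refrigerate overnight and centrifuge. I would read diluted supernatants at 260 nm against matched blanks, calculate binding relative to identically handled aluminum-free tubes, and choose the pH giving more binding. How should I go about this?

At roughly 330 g per mole of nucleotide, 0.6 mg/mL CpG carries about 1.8 mM negative charge. Its absorbance will be around 15 to 20, so a fortyfold dilution reads comfortably, with negligible interference from the buffer. Two hours of mixing plus a night should also be ample for adsorption.

Aluminum phosphate usually has its point of zero charge near pH 5, so it should be negative at 7.0 and less so at 5.8. We should expect little binding of a polyanion at either pH. The 2 mM phosphate may compete for sites, but it belongs in the real formulation, so that is no artifact. Weak binding does mean that any other loss of CpG could dominate the comparison.

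The detergent could cause such a loss. At 229 g per mole, 0.05% LDAO is 2.2 mM, around or above its micelle threshold. It becomes cationic when protonated, with a pKa near 5, giving about 1% charged at pH 7.0 and 14%, or 0.3 mM, at 5.8. Micelles and a neighboring polyanion both favor further protonation, so the positive charge could approach the CpG's 1.8 mM. Cationic detergents precipitate nucleic acids near that balance.

At pH 5.8, then, CpG could pellet without adsorbing at all, although results on whether LDAO causes such a loss differ between labs. Our aluminum-free tubes would lose it too, but using them as the denominator hides that loss. If they retained 10% of the input and the adjuvant tubes 5%, we would report 50% binding for mostly precipitated material.

Precipitation is a serious risk, though not a certainty at this salt concentration, so I would run the planned experiment with two additions. On day one, we set up the same tubes without LDAO at both pH values. On day two, we compare every supernatant, including the aluminum-free ones, with an unspun, detergent-free CpG standard. We choose pH 5.8 only if it improves binding while its aluminum-free LDAO tubes retain nearly all their CpG, and otherwise stay at 7.0.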